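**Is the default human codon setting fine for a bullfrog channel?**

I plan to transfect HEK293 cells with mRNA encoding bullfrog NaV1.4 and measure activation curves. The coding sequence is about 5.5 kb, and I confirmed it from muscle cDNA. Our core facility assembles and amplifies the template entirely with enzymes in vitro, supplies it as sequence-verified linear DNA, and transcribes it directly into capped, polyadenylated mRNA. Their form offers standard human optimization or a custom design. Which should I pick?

**Best answer**

Pick the standard human optimization.

A custom design becomes worthwhile when a long channel gene deletes or rearranges while being propagated in E. coli. Ordinary optimization can leave that problem unsolved, and the remedy to try is a synonymous sequence made as different from the original as possible.

Your template is assembled, amplified and transcribed in vitro. It never replicates in bacteria, so there is no culture in which cells with damaged plasmids could take over. Pushing the sequence toward maximum divergence would add design work and could give you codons less suited to human cells, with no stability benefit in your workflow.

Translate the facility's proposed sequence to confirm that it encodes your protein, and look over their sequencing report. Check that the mRNA is full length, then transfect it and record alongside mock-transfected cells. If currents are small, examine RNA quality, delivery and the time between transfection and recording. Keep in mind that some frog channels simply express modestly in mammalian cells.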